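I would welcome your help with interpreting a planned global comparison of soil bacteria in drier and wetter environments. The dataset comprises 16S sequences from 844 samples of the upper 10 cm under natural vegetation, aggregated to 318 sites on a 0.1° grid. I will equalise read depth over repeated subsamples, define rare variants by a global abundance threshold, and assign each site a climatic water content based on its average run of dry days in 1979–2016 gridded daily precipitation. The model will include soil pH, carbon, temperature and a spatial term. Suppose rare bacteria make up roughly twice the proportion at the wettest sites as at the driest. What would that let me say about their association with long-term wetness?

A global threshold gives each variant one label everywhere, so a site's rare fraction measures how much of its community consists of bacteria that are scarce across the dataset. Equalising read depth makes those fractions comparable, and aggregating to sites stops heavily sampled places from counting as many independent observations. Your wetness index estimates how far soil typically dries between rains, averaged over 38 years.

A grid cell roughly 11 km across will miss local drainage and the moisture on the day of sampling. Your question concerns long-term climate, though, and the contrast between arid and humid regions is large compared with the error in placing a site along that gradient. Such error would mostly blur a relationship, and is very unlikely to create a twofold difference between the extremes.

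You could therefore say that, in topsoils under natural vegetation, globally rare bacteria make up about twice the proportion in the wettest climates sampled as in the driest, with dry soils correspondingly more dominated by globally common variants. State whether that proportion refers to reads or variants, and give its confidence interval with the 318 sites as the units. If the wetness term persists in your full model, you can add that the association holds after accounting for pH, carbon, temperature and spatial structure. Some shrinkage would be unsurprising, because long-term rainfall itself shapes soil pH and carbon.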